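One patch on HIV integrase binds both viral RNA and the host protein INI1. Mutations chosen to remove RNA binding remove INI1 binding too, although folding and catalysis can look normal. Blaming the resulting defects on RNA goes beyond the evidence. Wherever two activities rely on the same residues, one edit can cost both.

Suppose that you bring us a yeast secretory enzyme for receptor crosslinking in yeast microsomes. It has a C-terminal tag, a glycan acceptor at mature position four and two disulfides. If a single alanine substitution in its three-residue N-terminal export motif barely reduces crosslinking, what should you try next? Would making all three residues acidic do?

It might, but like the integrase patch, those residues may serve twice, supporting receptor binding and glycosylation next door. Any defect due to missing sugar would then be charged to the motif.

An acidic stretch between the signal cleavage site and an intact sequon can block glycosylation while sparing cleavage, even where wild type accommodates both receptor and glycan. Findings are mixed, and in yeast this is only a suspicion.

We suggest making the acidic mutant, plus asparagine-to-glutamine versions of it and of wild type. Run the protease-protected products side by side, with and without Endo H. An unglycosylated mutant should sit with both standards, 2–3 kDa below wild type, and stay there after digestion. If yours does, confirm that the glycan-free standard still binds, then compare crosslinking between the two glutamine constructs.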